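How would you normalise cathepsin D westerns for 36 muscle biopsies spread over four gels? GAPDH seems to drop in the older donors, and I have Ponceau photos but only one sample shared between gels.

I would normalise each lane to its Ponceau signal, then use the shared sample to correct between gels. Drop GAPDH, since it can decline in ageing muscle and would inflate cathepsin D in your older donors.

In ImageJ, measure background-subtracted Ponceau over the same molecular weight range in every lane, using the green channel of the original photos. Exclude myosin and actin if they are saturated. Divide each cathepsin D signal by its lane total, then by the same ratio for the shared sample on that gel. Measure the mature heavy chain, around 30 to 34 kDa, separately from the precursor and intermediate forms at 46 to 52 kDa.

One shared sample is workable, but any error in that lane affects its whole gel. If ages are mixed across gels, use the calibrated values for plotting, and analyse log Ponceau-normalised values with gel as a fixed factor, counting the shared donor once. Check that the age trend also appears within gels.

If young and old donors were run on separate gels, one calibrator cannot reliably separate age from gel effects. Rerun with ages balanced and a pooled lysate in two or three lanes per gel. If the photos are unevenly lit, Coomassie-stained duplicate gels are a reasonable fallback, although they won't correct for transfer.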